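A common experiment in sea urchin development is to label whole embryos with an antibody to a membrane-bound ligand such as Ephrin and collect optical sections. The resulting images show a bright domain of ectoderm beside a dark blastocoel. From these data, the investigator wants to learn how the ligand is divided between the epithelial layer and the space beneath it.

Fix the live embryos for 20 minutes in formaldehyde made up in PEM, a cytoskeleton-stabilizing buffer. The reason follows from what contributes to the image.

Let B be the ligand on cell bodies and C the ligand on cytonemes, slender basal projections entering the blastocoel. If a fraction s of the cytoneme pool survives fixation, the share seen beneath the epithelium is sC/(B + sC).

For Ephrin, C exceeds B, so the true share is over half. With methanol, or formaldehyde in seawater or routine buffer, s approaches zero and the measured share does too. Yet B remains, marking the correct tissue and concealing the loss. No rescaling recovers C, so s must be raised at the bench.

PEM probably achieves this partly by binding calcium. Therefore, remove the seawater before adding at least 20 volumes of 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. The evidence is qualitative and limited to Ephrin in one species, so verify with phalloidin that this starting recipe retains long projections.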